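In an IPTG-induced bacterial toggle switch, the shortest pulse that cells remember depends on dose. The customary 2 mM works under continuous induction but misses a 30-minute pulse, and can miss a full hour. At 10 mM, expect 30 minutes to switch roughly a third to a half of cells. Varying only duration at the customary dose can therefore overestimate the minimum pulse more than twofold. For brief pulses, start with 10 mM for 30 minutes.

At 2 mM, expect switching to begin after around three to four hours. That figure and the 30 minutes come from different laboratories and endpoints, so they are not a like-for-like comparison, and host, growth conditions or scoring could explain part of the gap.

One possible reason for the dose effect is that more inducer inactivates the repressor sooner and more completely. The alternative, inducer left over after washing, is unlikely, because the same circuit without feedback keeps no lasting response.

To find the minimum, cross 2, 5, 10 and 20 mM IPTG with 15, 30 and 60 minutes. Cover the whole range, since 5 mM can fail outright and the response can plateau by 10 mM with many cells still off. Include uninduced and continuously induced controls, and pulse a construct lacking the feedback repressor. Wash twice and regrow without inducer for three hours. If the feedback-free control stays on, first try washing more or regrowing longer.

Count the fraction of individual cells that are on, scoring at least 500 per condition. Set the threshold from uninduced cells, because pulsed cells can be three to four times dimmer than continuously induced ones. Measure persistence under your intended growth conditions too, as fluorescence in normally dividing cells can fade after a day but last up to two with subculturing every three hours.

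The dose effect holds for the LacI/cI toggle pTAK117, with or without MinC, in E. coli PB103 in LB at 31°C. The customary dose remains right for continuous induction, and an anhydrotetracycline toggle can record 15-minute pulses without a raised dose, although its minimum may still depend on concentration.

If you use another circuit, inducer or host, split one culture between the customary dose and five times that dose for 30 minutes and one, two and four hours, then wash, regrow and score as above, watching for impaired growth. Map the full grid if the higher dose switches cells sooner, and otherwise try one still higher dose before keeping the customary one.

By default, vary concentration and duration together, including the concentrations your application will encounter. Report each minimum pulse with its dose, switched fraction and time since washout.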